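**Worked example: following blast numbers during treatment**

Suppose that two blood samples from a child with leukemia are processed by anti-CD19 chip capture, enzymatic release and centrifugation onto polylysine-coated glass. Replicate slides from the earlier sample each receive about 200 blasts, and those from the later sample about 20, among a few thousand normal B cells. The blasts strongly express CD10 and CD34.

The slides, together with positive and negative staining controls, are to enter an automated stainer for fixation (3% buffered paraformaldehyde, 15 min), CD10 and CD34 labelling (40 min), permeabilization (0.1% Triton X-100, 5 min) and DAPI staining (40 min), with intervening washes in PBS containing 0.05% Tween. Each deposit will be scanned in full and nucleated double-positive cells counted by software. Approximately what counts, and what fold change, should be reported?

Strong CD10 and CD34 staining separates the blasts from normal circulating B cells, which are essentially never double-positive, and full scanning avoids field-sampling error. Could the washes strip cells away? Cells spun onto polylysine and then fixed adhere firmly, and these mild detergent steps should remove few. Both samples also receive identical processing, so even a 10% loss would give 180 and 18, preserving the ratio. That loss is smaller than the chance variation of roughly four or five cells expected around a count of 20. The report should show about 200 blasts per earlier slide and 20 per later slide, a tenfold fall.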